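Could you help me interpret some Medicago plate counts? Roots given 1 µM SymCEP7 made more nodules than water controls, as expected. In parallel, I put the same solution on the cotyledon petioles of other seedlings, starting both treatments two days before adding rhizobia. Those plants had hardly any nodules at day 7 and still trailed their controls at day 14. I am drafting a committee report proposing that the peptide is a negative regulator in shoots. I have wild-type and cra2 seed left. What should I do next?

Counts like these arise when a dose suited to roots is delivered straight to the shoot. Most root-applied peptide stays outside the endodermis, so petiole drops probably give much better access to CRA2 in the shoot vasculature. By that route, SymCEP7 adds nodules at 10 pM to 10 nM, makes no detectable difference at 100 nM, and cuts and postpones nodulation at 1 µM. Nobody knows why an excess inhibits, but you are a hundredfold above the promoting range. Hold the negative-regulator claim until you have gone lower.

First, make serial tenfold dilutions from 1 µM down to 1 pM, and include water. This matters most. Your positive control is 10 nM, and it needs accurate pipetting because ten times more loses the effect.

Next, set out roughly 24 plants per level on slanted nitrogen-free agar, with no shoot touching it. Pipette 10 µl onto the cotyledon petioles when plants are four days old, and replenish to 10 µl each day for five days. Let nothing run down to the roots.

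Your root comparison still needs its 48-hour head start. Petiole dosing can begin as late as inoculation, but the root zone is only briefly susceptible and the following day seems too late. That cutoff is not firmly established, so add a late-start group if it matters to you.

Keep your day-7 and day-14 counts. Test each concentration against water as its own category, using two-sided tests, since a single trend would obscure the change of sign. Then repeat independently. For a replication under these conditions, you could prespecify one-sided tests for an increase at 10 nM and a decrease at 1 µM.

Finally, give both genotypes 10 nM or water. Only the wild type should gain nodules and show higher shoot miR2111 precursor expression after 48 hours. That would support a positive role through CRA2.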